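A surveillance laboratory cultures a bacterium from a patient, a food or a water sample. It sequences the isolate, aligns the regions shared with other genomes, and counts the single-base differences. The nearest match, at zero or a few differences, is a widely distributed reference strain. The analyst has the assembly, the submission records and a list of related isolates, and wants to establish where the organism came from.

Consider three routes to this result. A stock can contaminate the culture, infect someone through laboratory exposure, or leave descendants that reach the sample through food, animals or the environment.

Substitutions accumulate slowly, so a short spell outside may add none, while stocks themselves differ by a few. All three routes therefore predict a near-exact match, and distance cannot choose among them. We must examine what they predict differently.

Contamination requires opportunity, so first establish which controls each laboratory handled and when. It should not recur independently, so culture a fresh specimen elsewhere. Infection requires exposure, so ask about laboratories, household contacts, food and animals.

History can alter gene content, so compare whole assemblies cleared of extraneous DNA. Engineered markers indicate laboratory origin, new natural plasmids or prophages favour time outside, and their usual absence decides nothing.

Circulation predicts recovery by laboratories that do not use the strain, so verify that with submitters. Evidence supports this for Salmonella Typhimurium ATCC 14028 but is thin for other strains.

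Meanwhile, report the source as unresolved and retain symptomatic patients as provisional cases.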